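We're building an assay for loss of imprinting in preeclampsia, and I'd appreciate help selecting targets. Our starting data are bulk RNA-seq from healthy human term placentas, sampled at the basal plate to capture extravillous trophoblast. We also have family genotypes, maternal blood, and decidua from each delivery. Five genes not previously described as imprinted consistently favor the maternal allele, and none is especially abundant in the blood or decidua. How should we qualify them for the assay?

The usual approach is to subtract the maternal contribution predicted from bulk decidua, but that underestimates genes made by the maternal cells lying directly against invading trophoblast. Those cells are a small part of your reference and are readily included in a basal plate biopsy. Their genes can stay strongly maternal after the overall ratio is corrected, so the lack of decidual or blood enrichment does not clear your five.

First, examine each transcript in basal plate sections by RNA in situ hybridization, with a trophoblast marker such as cytokeratin 7. Expression in neighboring maternal cells means the biopsy's ratio cannot answer your question, even when trophoblast is positive too.

Second, and most importantly, isolate or culture extravillous trophoblast, verify its fetal genotype, and count RNA alleles at heterozygous sites of known parental origin. Accept only genes whose bias persists across informative families.

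For now, describe the five as maternally biased in tissue, with imprinting neither established nor excluded, and build on validated targets. Otherwise, a change in the biopsy's cell mixture could be mistaken for loss of imprinting.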